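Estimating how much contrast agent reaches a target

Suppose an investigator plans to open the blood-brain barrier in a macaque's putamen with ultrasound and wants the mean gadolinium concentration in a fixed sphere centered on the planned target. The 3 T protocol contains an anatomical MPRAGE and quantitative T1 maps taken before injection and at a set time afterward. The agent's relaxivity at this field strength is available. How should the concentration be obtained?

A T1 map is made by fitting a relaxation time to several measurements of each voxel. Gadolinium raises the relaxation rate, 1/T1, approximately in proportion to its concentration.

A difficulty arises when openings must be found by eye on weighted images. In macaque deep gray matter, they can be faint on MPRAGE yet distinct on T1-SPACE turbo spin echo, although that advantage varies between laboratories and needs checking locally. Here, however, the region is fixed beforehand and its values come from T1 maps. Nothing depends on seeing a bright focus, and an additional weighted image would not measure concentration.

Register both maps to the anatomy and calculate, for each voxel:

C = (1/T1 after − 1/T1 before) / r1.

With T1 in seconds and relaxivity r1 in L/(mmol·s), C is in mmol/L. The estimate includes agent within vessels and assumes that the stated relaxivity holds in tissue. Keep the protocol as planned, and report the sphere's mean beside that of its untreated mirror region.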